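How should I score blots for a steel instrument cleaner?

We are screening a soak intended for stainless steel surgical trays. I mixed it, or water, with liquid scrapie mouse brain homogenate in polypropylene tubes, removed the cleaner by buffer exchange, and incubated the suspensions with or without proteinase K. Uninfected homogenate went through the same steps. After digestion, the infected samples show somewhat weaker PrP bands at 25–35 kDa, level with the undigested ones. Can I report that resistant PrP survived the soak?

Your PrP was in suspension when it met the protease, so the conventional criterion applies. You should see a shifted core before calling it resistant, and this blot does not yet show one.

Weaker bands at unchanged positions can represent resistant PrP when homogenate has been dried onto steel and digested while still attached. In that setting, people judge survival against matched uninfected carriers and do not insist on a shift. Your product is meant for steel, but your samples were never bound to any. Incomplete digestion is the first explanation to pursue.

I would repeat the assay as follows.

1. Prepare infected and uninfected homogenates treated with cleaner or water, and exchange the buffer identically. Split each into portions with and without proteinase K.
2. Using fresh enzyme, start at 25 µg/mL for 30 minutes at 37°C.
3. Add reducing sample buffer and heat at 95°C for 10 minutes. Continue to handle the samples as infectious.
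4. Load equal homogenate equivalents and probe with an antibody against the PrP core.
5. Check that all water-treated samples show PrP without enzyme and that digestion clears the uninfected samples. The water-treated infected sample should drop by about 6–8 kDa, to roughly 19–30 kDa.
6. If full-length bands remain, titrate the enzyme before interpreting anything. If they remain only in cleaner-treated samples, including the uninfected one, suspect that leftover cleaner is inhibiting the protease and improve the buffer exchange.
7. Once the controls behave, compare the shifted core in the cleaner and water lanes. A core that remains after the soak is surviving resistant PrP.

If the core disappears, report that resistant PrP was below the blot's detection limit in a suspension test. Showing loss of infectivity takes a bioassay, and performance against residue dried onto trays needs its own carrier experiment.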